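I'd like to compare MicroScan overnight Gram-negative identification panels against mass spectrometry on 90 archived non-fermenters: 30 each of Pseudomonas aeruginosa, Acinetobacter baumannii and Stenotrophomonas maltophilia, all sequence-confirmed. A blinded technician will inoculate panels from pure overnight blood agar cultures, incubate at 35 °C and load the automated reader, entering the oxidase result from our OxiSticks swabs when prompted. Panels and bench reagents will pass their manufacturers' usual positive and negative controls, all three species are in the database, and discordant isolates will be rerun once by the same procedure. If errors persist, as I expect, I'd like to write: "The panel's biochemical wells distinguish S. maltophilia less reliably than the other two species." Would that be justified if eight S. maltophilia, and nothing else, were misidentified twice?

The proposed sentence blames the wells, but the reported identification combines the well reactions, the entered oxidase result and the database. The other sources of error must therefore be excluded first.

Sequence confirmation settles the true identities, pure cultures address contamination, and all three species are in the database. Chance is also a poor explanation, since eight failures in 30 against none in 30 gives a two-sided Fisher's exact p of about 0.005.

That leaves oxidase, which is measured outside the panel. P. aeruginosa is dependably positive and A. baumannii dependably negative. S. maltophilia is conventionally listed as negative, but some isolates give positive or delayed reactions, depending on the strain, reagent, medium and reading time. If the software expects a negative result, a positive entry could steer it toward another non-fermenter even when every well has reacted typically. Such errors would be expected in S. maltophilia alone, which is exactly the pattern proposed.

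The planned safeguards do not exclude this. The usual controls show that the swabs work on clearly positive and negative organisms, without showing how they behave with these isolates. A rerun using the same kind of swab and medium would probably reproduce the same entry, and blinding cannot change the color that develops.

The explanations can be separated without new panels. If an unchanged well profile gives the correct identification once oxidase is entered as negative, the error depended on that entry. If it still fails, the wells or their database interpretation remain implicated.

The sentence would therefore not be justified by those eight failures alone. Record every oxidase entry, and reinterpret the stored profiles of any misidentified oxidase-positive isolates with oxidase set to negative. Until then, the supportable claim is that the MicroScan workflow, including OxiSticks oxidase testing, identified S. maltophilia less reliably.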